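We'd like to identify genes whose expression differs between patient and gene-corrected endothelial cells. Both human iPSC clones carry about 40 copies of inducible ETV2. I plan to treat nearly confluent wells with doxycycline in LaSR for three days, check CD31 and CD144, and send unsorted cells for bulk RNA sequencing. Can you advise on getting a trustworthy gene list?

Your list could mistake differences in cell composition for effects of the mutation, since LaSR can leave only about 30% of cells CD31+CD144+. Induce instead in plain, insulin-free DMEM/F12, which gives over 95% in high-copy clones. Advanced DMEM/F12 is no substitute.

Seed 1–3 million cells per six-well well in mTeSR, rinse the next day, and give 1 µg/mL doxycycline in plain medium daily for 72 hours. Compare live double-positive counts against LaSR once for each clone. When both approach 95% in plain medium, expand them identically to recover lost numbers, then sequence.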